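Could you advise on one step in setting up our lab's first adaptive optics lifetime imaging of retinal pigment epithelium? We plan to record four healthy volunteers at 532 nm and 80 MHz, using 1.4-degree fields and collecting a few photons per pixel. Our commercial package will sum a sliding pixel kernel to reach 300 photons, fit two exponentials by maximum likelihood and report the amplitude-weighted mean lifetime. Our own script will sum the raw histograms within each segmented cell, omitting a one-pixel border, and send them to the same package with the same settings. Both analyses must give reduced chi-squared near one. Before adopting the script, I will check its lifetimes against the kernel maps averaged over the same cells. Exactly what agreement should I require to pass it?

It is tempting to require agreement within a few percent, since both routes use the same recording and software. That only makes sense if a correct script should reproduce the kernel average.

At 300 photons, two lifetimes and their amplitudes are poorly constrained. Maximum likelihood handles Poisson noise properly but can still be biased at low counts. The amplitude-weighted mean is especially vulnerable, because a very short component can take a large amplitude while explaining few photons. Averaging many such fits reduces scatter but preserves bias, whereas pooling photons before fitting reduces both.

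Would identical settings cancel this? They would not, because the bias depends on photon count. Nor does reduced chi-squared near one protect you, since quite different parameters can fit a sparse decay. Pooling may even worsen chi-squared by exposing extra components or instrument response errors that noise had hidden.

The routes also sample different light. Kernels draw in border and neighbouring pixels that your script omits, and summing weights pixels by brightness. A correct script could therefore disagree systematically, by an amount these facts cannot fix.

I would require no particular agreement with the kernel maps. Instead, require exact agreement where the inputs are identical. For several cells from each volunteer, sum the same border-trimmed mask independently, using the package's region tool if it has one. The script's histogram must match count for count in every time bin. With the same instrument response and starting values, and no further spatial binning, the fitted lifetime must match to the package's numerical repeatability.

Pass the script on that test and report the kernel difference as a method comparison. I am confident this tests the script fairly, and I expect correlated lifetimes with an offset, although results on such an offset differ between labs and I cannot reliably predict its size or direction.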